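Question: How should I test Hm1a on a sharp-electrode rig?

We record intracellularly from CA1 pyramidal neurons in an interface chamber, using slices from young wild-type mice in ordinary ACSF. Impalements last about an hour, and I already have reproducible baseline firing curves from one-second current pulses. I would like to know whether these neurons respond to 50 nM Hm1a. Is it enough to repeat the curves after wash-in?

Best answer: Unchanged curves would not show that the cells are insensitive. A sharp electrode injects current at the soma just as a patch pipette does, and probably misses the same dendritic boosting of synaptic potentials.

Put a stimulating electrode on the Schaffer collaterals. For each neuron, find a shock strength that produces a spike on about five of ten trials at 1 Hz. Then leave the dial alone, wash in the drug, and repeat at the same membrane potential. Your result is the fraction of shocks that fire the cell afterward minus the fraction before. With the EPSP poised at threshold, even a small boost converts failures into spikes.

Keep your blocker-free ACSF. You should expect pyramidal firing probability to go up with inhibition working, even though NaV1.1 is enriched in interneurons.

Pool across cells, because ten trials cannot classify one neuron, and record the fiber volley and field EPSP slope to check the input. The evidence comes from whole-cell recording, so verify the effect on your rig against interleaved vehicle runs.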